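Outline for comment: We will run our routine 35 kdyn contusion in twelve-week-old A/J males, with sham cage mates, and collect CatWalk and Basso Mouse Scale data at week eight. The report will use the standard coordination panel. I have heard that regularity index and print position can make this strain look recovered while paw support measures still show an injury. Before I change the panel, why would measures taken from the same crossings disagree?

Review: What you heard is correct, although the explanation is less certain than the effect. Regularity describes footfall order, and print position describes where a hindpaw lands relative to the forepaw. A/J shams are already abnormal on both, with regularity of roughly 50% where C57BL/6 shams reach 80–90%. This starting point probably obscures the injury's effect on placement and may also obscure its effect on order.

Support measures describe how long combinations of paws stay down. Injury changes both four-paw support and girdle support, when only the fore pair or hind pair is in contact. The mice may be redistributing their weight, or they may be walking more slowly. Their Basso scores stay below normal, so the apparent recovery is misleading in either case.

Please save speeds for at least three uninterrupted crossings per animal and verify the paw labels. Compare with the sham cage mates before and after adjusting for speed, to see whether pace accounts for the difference. Present any null gait finding beside the Basso scores. Go ahead with both support measures added to the panel.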